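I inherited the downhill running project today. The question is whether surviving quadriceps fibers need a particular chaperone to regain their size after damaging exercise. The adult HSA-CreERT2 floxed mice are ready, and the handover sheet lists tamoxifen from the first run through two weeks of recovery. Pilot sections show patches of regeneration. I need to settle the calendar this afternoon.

Regeneration means activated satellite cells, whose differentiating progeny switch on HSA. Dosing during recovery could delete the chaperone there, and I might blame surviving fibers for failed repair. I'll give five daily doses, ending two weeks before running, and nothing afterward. I'll confirm deletion in rested muscle and measure expression restored by fusion with in situ hybridization. If much returns, a negative result settles nothing. The evidence is indirect and varies between labs, so I'll check sorted differentiating myogenic cells on days 3–7 and extend the washout if tamoxifen caused recombination.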